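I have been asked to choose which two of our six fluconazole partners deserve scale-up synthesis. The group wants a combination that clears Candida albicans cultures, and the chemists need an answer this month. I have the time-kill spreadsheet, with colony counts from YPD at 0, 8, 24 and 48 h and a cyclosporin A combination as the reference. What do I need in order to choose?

I should get 72 h viable counts before committing the chemists. Comparing slopes with cyclosporin A is tempting, but that combination can kill well on day one and be growing again by day three, while an equally fast partner keeps counts down. Evidence for this is limited, so I'll check our six directly. I'll rerun them, plate washed cells on drug-free agar even from clear flasks, and rank by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), looking for at least three logs. Candidates below detection tie, and lower partner doses may separate them.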